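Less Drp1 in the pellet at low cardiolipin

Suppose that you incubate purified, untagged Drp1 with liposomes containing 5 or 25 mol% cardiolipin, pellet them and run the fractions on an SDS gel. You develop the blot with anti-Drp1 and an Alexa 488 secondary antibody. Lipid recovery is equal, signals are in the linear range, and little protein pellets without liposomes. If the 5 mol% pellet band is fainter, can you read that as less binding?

Yes. Labels cause trouble when Drp1 has to function while carrying them. On cardiolipin membranes, the purified enzyme loses practically all lipid-stimulated GTPase activity with Alexa 488 maleimide on its native cysteines, and GFP at either end hampers it. Such effects vary by lab, so directly labeled Drp1 needs testing on its own for binding and stimulation.

Your Drp1, however, met the liposomes unmodified. The dye arrives on an antibody after the fractions are separated, so it cannot have altered binding. Quantify the bands as usual and report less binding at 5 mol% cardiolipin.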